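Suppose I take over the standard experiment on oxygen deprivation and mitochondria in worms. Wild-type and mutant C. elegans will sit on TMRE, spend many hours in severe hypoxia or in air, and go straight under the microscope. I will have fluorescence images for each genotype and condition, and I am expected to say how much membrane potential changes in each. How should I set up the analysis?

These images arise because TMRE, a positively charged dye, accumulates in polarized mitochondria. After severe hypoxia it also stains puncta, even in wild type, and nearly all the muscle puncta coincide with aggregated mitochondrial protein. They are few in air and much reduced or absent in hypoxic daf-2, tars-1 and rars-1 mutants. Total fluorescence therefore includes structures whose abundance can differ between my groups.

Whether their brightness reflects potential is unknown. Keeping them could conceal depolarization, while dropping them could discard true signal.

I will begin with blinded counts per field for each genotype and condition, reported apart from intensity. If every group has few, I need no correction. If any has many, I will work out the group differences twice, with puncta included and excluded under one set of detection settings.

Where the conclusions agree, I will show both. Where they disagree, I will uncouple hypoxic animals with FCCP and make sure ordinary staining collapses. I will try exclusion only if the puncta stay stained. Otherwise they may be real signal, and I will present both results with the change left open.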